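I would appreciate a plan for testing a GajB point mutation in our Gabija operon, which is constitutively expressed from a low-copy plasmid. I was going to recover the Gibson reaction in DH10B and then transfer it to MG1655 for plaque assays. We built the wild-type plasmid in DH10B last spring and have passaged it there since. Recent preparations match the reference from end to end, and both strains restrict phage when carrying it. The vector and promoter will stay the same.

Recovering an assembly in a cloning strain can fail when that strain does not tolerate the active defence system, because the surviving clones may all be defective. Your wild-type operon, however, already stays intact and restricts phage in DH10B with this vector and promoter. That concern does not apply, so go ahead as planned.

Verify the mutation in a plasmid carrying gajB alone. Amplify the edited gene and two overlapping fragments spanning the rest of the operon plasmid, then gel-purify and assemble them. Transform DH10B and use your normal selection. Confirm the full plasmid sequence from a few colonies, since PCR and assembly can introduce errors in any host. Freeze a correct clone and transfer its plasmid into MG1655.

For the assay, grow at least three independent cultures each of the mutant, wild type, gajB deletion and vector control. Report protection as the vector-control titre divided by the titre on each construct. A sequence-verified mutant that behaves like the deletion has lost the protection that GajB provides.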